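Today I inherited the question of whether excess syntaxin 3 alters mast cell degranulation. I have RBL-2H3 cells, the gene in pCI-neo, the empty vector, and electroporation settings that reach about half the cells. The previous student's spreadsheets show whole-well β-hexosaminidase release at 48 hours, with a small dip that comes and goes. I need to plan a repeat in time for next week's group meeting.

Half my signal comes from untransfected cells, so simply repeating this would halve any effect again. I needn't wait for stable lines, because one day of G418 can bring the positive fraction close to 90%. I'll electroporate twice the usual cells, rest them for 24 hours, then give both construct and vector cultures 0.6 mg/ml until hour 48. After washing, I'll sensitize and assay equal numbers of live cells. That speed rests on one laboratory's experience, so I'll check enrichment by flow cytometry with a neomycin-resistant EGFP plasmid.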